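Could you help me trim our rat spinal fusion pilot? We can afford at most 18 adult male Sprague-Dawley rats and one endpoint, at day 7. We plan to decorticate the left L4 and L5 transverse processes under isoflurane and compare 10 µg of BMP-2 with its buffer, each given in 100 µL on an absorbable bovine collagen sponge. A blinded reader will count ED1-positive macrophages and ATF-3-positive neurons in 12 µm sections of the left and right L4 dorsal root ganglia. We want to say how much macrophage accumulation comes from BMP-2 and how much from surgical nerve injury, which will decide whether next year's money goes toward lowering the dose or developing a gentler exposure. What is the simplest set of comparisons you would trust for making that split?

The tempting design is nine rats per treatment, with BMP-2 minus buffer giving the drug effect and left minus right in buffer rats giving the surgical effect. The first comparison is sound because both groups share the operation and sponge. The second needs more thought.

If we found many macrophages on the left in buffer rats, would gentler surgery remove them? That side also received bovine collagen, which could provoke inflammation at day 7. We might spend a year refining the exposure when the carrier was responsible. ATF-3 helps, but cannot separate these causes, since neuronal stress could follow either surgery or an implant reaction. We need operated rats without a sponge.

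Could we also miss a real surgical effect? Unilateral nerve injury can recruit macrophages to the opposite ganglion, shrinking the left-right difference even without much ATF-3 there. A few unoperated rats would give us a true baseline. Blinding already addresses reader bias, and our single endpoint simply limits the conclusion to day 7.

So let's randomize five rats to surgery with BMP-2 on the sponge, five to surgery with buffer on the sponge, five to surgery alone and three to no surgery, giving 5 + 5 + 5 + 3 = 18. Using one left-ganglion macrophage density per rat, we compare BMP-2 with buffer for the added drug effect, buffer with surgery alone for the carrier, and surgery alone with unoperated rats for the operation. A parallel ATF-3 rise in that last comparison would support nerve injury.

We should expect BMP-2 to add macrophages, with moderate confidence, but cannot predict whether it will outweigh surgery, and groups this small will resolve only large differences. We fund dose reduction or gentler exposure according to which contrast clearly dominates, and neither if the carrier does.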